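A microbiologist would naturally assume that DNA fragments matching a pathway's key gene come from microbes with that pathway. Yet phnJ, used to count phosphonate degraders, can greatly outnumber an indispensable partner gene, probably because fragments with other functions match it too. A signature that is dependable in known organisms may be less exclusive in nature.

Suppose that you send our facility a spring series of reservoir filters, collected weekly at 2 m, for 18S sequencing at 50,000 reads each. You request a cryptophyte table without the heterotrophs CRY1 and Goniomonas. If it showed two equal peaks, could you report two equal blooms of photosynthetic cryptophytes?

This also infers function from a match, with genus names in place of phnJ. The extra matches here would be real relatives lacking visible chloroplasts, so stricter matching may not remove them. They could make a minor bloom look like a major one.

We cannot call that table photosynthetic. Limited evidence suggests that abundant aplastidic cells remain among photosynthetic genera after both exclusions. Keep a Lugol's aliquot with every filter, count and measure chloroplast-bearing cryptophytes in settling chambers, and compare the blooms by biovolume. If you have no cells, seek archived samples or monitoring counts. Failing those, report two peaks in cryptophyte 18S relative abundance, stating that plastidic and aplastidic cells are combined.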